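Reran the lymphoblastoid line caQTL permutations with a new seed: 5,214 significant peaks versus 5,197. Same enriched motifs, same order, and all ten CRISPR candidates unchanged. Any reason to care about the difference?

No. A difference of 17 peaks is about 0.3%, which is the sort of wobble you expect from changing the seed. Permutation p-values are estimated by random sampling, so peaks sitting right at the FDR threshold drift in and out between runs. Your motif ranking and all ten CRISPR candidates held, and those are the results you're acting on.

To wrap it up:

- Keep the original run as the reported analysis, so that the choice doesn't depend on which gave more hits.
- Record the seed, permutation count and software version. If you split the job into chunks, record that too, since chunking can affect the random draws.
- Build every figure and supplementary table from that one run, so that 5,197 and 5,214 don't both end up in the manuscript.

More permutations would shrink the wobble, but would only refine the calls on borderline peaks, so I wouldn't spend the compute. Go ahead with the ten candidates.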